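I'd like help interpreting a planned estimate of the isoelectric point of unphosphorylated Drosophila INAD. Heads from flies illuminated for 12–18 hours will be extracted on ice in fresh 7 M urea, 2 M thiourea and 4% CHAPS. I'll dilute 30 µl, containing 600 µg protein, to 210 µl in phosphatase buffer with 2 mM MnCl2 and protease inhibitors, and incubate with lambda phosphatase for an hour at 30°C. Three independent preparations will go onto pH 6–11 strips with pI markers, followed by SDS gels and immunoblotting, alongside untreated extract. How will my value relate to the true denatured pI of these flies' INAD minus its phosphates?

My first question is whether the phosphatase will work in this extract. The sevenfold dilution leaves 1 M urea, about 0.29 M thiourea and 0.6% CHAPS. Those are fairly mild conditions for lambda phosphatase, which has its manganese, and prior unfolding should help expose INAD's sites. Residual phosphate would make the value too acidic, but partial digestion should usually reveal itself as a train of spots. I would look for the untreated pattern to collapse toward a basic endpoint that more enzyme does not move.

Next I wonder about carbamylation, since urea produces cyanate, which removes positive charges from lysines. To bias the estimate, it would have to modify a large share of the molecules. Fresh urea on ice, followed by only an hour at 30°C and 1 M, should produce far too little for that.

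I also consider that basic strips can drift and lose reductant, causing streaking. With ordinary control of cysteine oxidation and the markers to calibrate position, I would expect this to limit precision rather than create a large offset.

I therefore expect your value to be a good estimate of the denatured pI of these flies' INAD without its phosphates, within roughly 0.1 to 0.3 pH units. Read it from the most basic major full-length spot in the treated sample, which should lie at or on the basic side of the untreated spots. It may differ from a sequence prediction, because other native modifications remain, but those belong to the quantity you want.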